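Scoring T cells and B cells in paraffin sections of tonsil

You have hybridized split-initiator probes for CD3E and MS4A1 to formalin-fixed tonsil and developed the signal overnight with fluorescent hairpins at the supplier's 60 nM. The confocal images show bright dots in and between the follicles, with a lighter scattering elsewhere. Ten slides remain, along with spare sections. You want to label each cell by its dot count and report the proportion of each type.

Check first: Some of those dots may not be RNA. Overnight hybridization chain reaction (HCR) at 60 nM can give nonspecific signal, probably because surplus hairpins stick to tissue or polymerize without an initiator. This pushes negative cells over the threshold. A shorter incubation also dims real spots, which must outshine the tissue's autofluorescence.

Remedy: Keep the overnight incubation and try 6 nM of each hairpin.

1. Calculate stock volume as final concentration × final volume ÷ stock concentration. Ten slides need 2 µL of each of the four 3 µM stocks and 992 µL of amplification buffer.
2. Heat the hairpins in separate tubes at 95 °C for 90 seconds. Cool them in the dark at room temperature for 30 minutes while the hybridized sections equilibrate in buffer.
3. Mix, add 100 µL per slide and coverslip. Leave for 12 to 16 hours in the dark at room temperature.
4. Wash for 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20. Stain nuclei, quench autofluorescence and mount.
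5. Exclude cells that glow in a dye-free channel. Count dots within expanded nuclear outlines, place each marker's cutoff at the upper tail of its counts, and confirm it in the images. Positive cells should look like lymphocytes and rarely carry both markers.

Confirm before staining the full batch: The advantage of 6 nM rests on one laboratory's report, with no measured effect size. Run adjacent spare sections at 6, 20 and 60 nM, each with a no-probe control, and add a section without hairpins to reveal autofluorescence alone. Adopt the lowest concentration that preserves detection of follicular B cells and interfollicular T cells.

Limits: This condition is unvalidated for absolute molecule counts. For those, also test digital HCR at 60 nM for 45 to 90 minutes, and report integrated intensity if dots still merge.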